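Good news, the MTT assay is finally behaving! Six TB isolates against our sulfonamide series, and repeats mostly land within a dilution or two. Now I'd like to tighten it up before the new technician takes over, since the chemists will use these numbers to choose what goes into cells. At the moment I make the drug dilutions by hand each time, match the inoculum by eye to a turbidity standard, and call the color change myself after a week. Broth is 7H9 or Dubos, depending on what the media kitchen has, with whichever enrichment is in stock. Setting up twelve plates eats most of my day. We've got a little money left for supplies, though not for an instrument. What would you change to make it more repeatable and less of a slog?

Fix the medium first, then make the drug plates in batches. Sulfonamides are antagonized by PABA and related metabolites, and Dubos contains a casein digest, so swapping broths could change the chemists' rankings. I'd use 7H9 with 10% OADC and fixed glycerol and detergent, and reserve one lot of enrichment.

- Make dilutions once per batch. Prepare a 100-fold concentrated series in DMSO, dispense 2 µL per well, seal, and freeze at minus 80°C. On the day, thaw once and add 200 µL of inoculum. Compare with fresh plates to establish a shelf life.
- Freeze single-use inocula. Aliquot a well-dispersed, mid-log culture of each isolate, count CFU from a thawed vial, and dilute to about 100,000 CFU/mL. Heavy inocula inflate sulfonamide MICs. If thawed cells lag, use fresh cultures adjusted by OD, if there's a photometer in containment.
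- Define the endpoint. Include drug-free wells with a tenth of the inoculum, and call the MIC as the lowest concentration with no more color than those, which helps with trailing. Fix the MTT and solubilization times, and keep reference photographs. An accessible plate reader at 570 nm would be better still.
- Control every run. Put growth and sterility wells on each plate, and run sulfamethoxazole against H37Rv or one designated isolate. Repeat runs where it falls more than one dilution from its usual value. Fill the outer wells with water to limit evaporation.

Check once for a vitamin B12 effect, since 7H9 lacks it and host cells appear to supply it. B12 represses the methionine synthase MetE, so isolates whose other one, MetH, is defective recycle folate poorly and can become far more sensitive. Run sulfamethoxazole against all six in plain broth, with 1 µM cyanocobalamin (protected from light), and with B12 plus 1 mM methionine, each with drug-free wells to catch methionine starvation. If an isolate shifts, check its metH and test candidates against it with B12 too.

Spend the money on the enrichment, foil seals, reservoirs and filter tips, plus a manual multichannel if you lack one and it counts as supplies. If the six isolates rank compounds similarly, screen on two, at least one with intact MetH, and save the full panel for promising ones, cutting twelve plates to four.

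Before handing over, run the old and new methods together on a few compounds, then have the technician set up a run that you both read blind. Tell the chemists that twofold differences are noise, and fourfold ones deserve a repeat before they act.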